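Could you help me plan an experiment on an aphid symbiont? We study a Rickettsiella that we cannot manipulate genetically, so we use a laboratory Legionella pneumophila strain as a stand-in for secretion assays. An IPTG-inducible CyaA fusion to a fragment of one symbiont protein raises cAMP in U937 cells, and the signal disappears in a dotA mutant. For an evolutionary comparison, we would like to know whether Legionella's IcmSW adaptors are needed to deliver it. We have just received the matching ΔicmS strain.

The standard protocol calls for motile, post-exponential bacteria, and it could make your fragment look adaptor-dependent when it is not. Without IcmS, the ClpAP protease removes the coupling protein DotL at the onset of stationary phase, weakening export generally. Equal growth phase and equal expression offer no protection, because the parent strain is spared. The problem belongs to your Legionella carrier, wherever the cargo comes from. Fortunately, its apparatus is working well before then.

1. Prepare the controls. Put your fusion, CyaA-RalF and CyaA-SdeA separately into the parent, ΔicmS and dotA strains. RalF does not need the adaptors, whereas SdeA does.
2. Establish your deadline. Follow parent and mutant hourly from early exponential into stationary phase, recording density and blotting equal cell amounts for DotL. Timing needs checking in your own background.
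3. Choose an IPTG concentration that gives detectable, similar fusion levels across strains.
4. Induce in early exponential phase for about 2.5 hours. That duration is only a working choice, and you should start sooner if it would take you past the deadline.
5. Collect the cultures in late exponential phase, while they are still growing and the mutant has as much DotL as its parent. This is the decisive step, so do not wait for vigorous swimming.
6. Wash the bacteria, spin equal numbers onto differentiated U937 cells, and assay cAMP at one hour.
7. For each fusion, calculate relative export as (ΔicmS cAMP − dotA cAMP) / (parent cAMP − dotA cAMP).

Read the controls first. If RalF is close to one and SdeA is far lower, a low value for your fragment supports dependence. If RalF is also down despite equal expression, harvest earlier. Overproducing DotL offers a further check, since it should relieve the indirect defect.

Your conclusion will apply to delivery by Legionella, and will not establish what happens in the aphid.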